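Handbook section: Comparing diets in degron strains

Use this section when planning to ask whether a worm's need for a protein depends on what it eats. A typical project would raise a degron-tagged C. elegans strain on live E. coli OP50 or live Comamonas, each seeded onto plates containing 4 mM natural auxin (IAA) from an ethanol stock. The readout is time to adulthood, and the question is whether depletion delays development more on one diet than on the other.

At around 4 mM, OP50 grows more poorly with ethanol-dissolved IAA or naphthaleneacetic acid (NAA) than with NAA's water-dissolved potassium salt, K-NAA. A delay blamed on depletion could therefore reflect underfeeding.

1. Compare identically seeded plain, ethanol-only and auxin plates for each diet. The effect is established for OP50, so Comamonas needs checking.
2. Dissolve K-NAA in water at 250 mM and store it at 4°C. Add 4 mL per liter of agar at about 50°C for 1 mM. Plain plates are the control, because no ethanol is added.
3. Confirm target loss on both diets, since only inadequate depletion justifies more auxin.
4. Pilot developmental timing on IAA too, including untagged worms and ethanol-matched plates. The auxins can give different phenotypes, and neither always wins. Multiply the stock's ethanol percentage by final over stock auxin concentration to find the match.
5. Where high-dose IAA is necessary and lawns differ, first try equal amounts of concentrated bacteria, so that rations depend less on growth.

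Begin the diet comparison on 1 mM K-NAA.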